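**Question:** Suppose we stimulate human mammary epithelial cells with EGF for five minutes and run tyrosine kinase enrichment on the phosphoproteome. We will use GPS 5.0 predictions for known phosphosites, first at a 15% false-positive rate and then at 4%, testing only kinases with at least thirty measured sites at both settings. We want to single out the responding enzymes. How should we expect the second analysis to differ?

**Best answer:** Many people would fear that the strict sets will be too small to test, but your thirty-site minimum guards against that. Consider instead which members survive when several lists shrink at once. Their similarity, measured by the Jaccard index, is the number they share divided by the number in either. If the unshared members disappear proportionally faster, similarity rises even as every list gets shorter.

Your lists are predicted substrates, and the survivors may be thoroughly studied phosphotyrosines that many models score highly, though this account is unproven. If EGF raises those shared sites, several kinases could become enriched together. It would be easy to read that as high-confidence evidence for activation of them all.

Expect the sets to be less distinct at 4%. For human GPS 5.0 tyrosine kinases, tightening increases overlap, and the overlap extends to distantly related kinases. That direction is particular to these models, and you will need to measure its size. Add the 9% setting, and at all three count kinases with an index of about 0.5 or more with any other. Look for study bias by checking whether sites found in more databases get more kinases at 4%. If overlap rises, recalculate without the most connected sites, where a drop would support a common core. Base your conclusions on the cutoff with the least overlap and sufficient coverage, probably 15%, and treat kinases that remain strongly overlapping as one candidate group.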